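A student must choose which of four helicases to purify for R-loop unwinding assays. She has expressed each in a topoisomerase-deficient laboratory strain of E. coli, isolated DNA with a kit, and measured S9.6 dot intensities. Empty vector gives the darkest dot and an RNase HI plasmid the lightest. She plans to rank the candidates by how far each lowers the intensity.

Rank the helicases on the signal that RNase H removes from RNase III-treated DNA. The reason follows from what makes a dot dark.

The kit's RNase A favors single strands, so folded RNA can reach the membrane, where S9.6 binds its duplex regions. Thus:

Intensity = hybrid + duplex RNA + background.

With background constant, comparing a candidate with empty vector gives:

Drop in intensity = drop in hybrid + drop in duplex RNA.

A helicase could win on the last term alone. The RNase HI plasmid cannot separate the terms, since it can lower both.

To isolate the first, take two 300 ng aliquots per strain. Give both 2 units of RNase III in its buffer to destroy duplex RNA, and give one RNase H too. After three hours at 37°C, phenol/chloroform extract, ethanol precipitate and blot equal amounts together. Now:

Hybrid = single-digest intensity − double-digest intensity.

Digest longer if the double digest is not almost blank. Purify the candidate that reproducibly leaves the least hybrid, treating close values as ties because blots are semiquantitative.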